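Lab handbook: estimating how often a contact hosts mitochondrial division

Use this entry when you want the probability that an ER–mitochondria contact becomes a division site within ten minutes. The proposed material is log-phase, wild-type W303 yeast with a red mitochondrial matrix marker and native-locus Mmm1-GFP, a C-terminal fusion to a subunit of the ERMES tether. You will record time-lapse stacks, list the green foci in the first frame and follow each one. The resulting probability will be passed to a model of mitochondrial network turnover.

Most people would first divide the number of foci that host a division by the total number of starting foci. That total includes objects that are not contacts. About a quarter of W303 cells with C-terminally tagged Mmm1 have foci away from mitochondria, with no detectable ERMES partners. Counting them enlarges the denominator and gives the model too low a probability. Settle the reporter before recording movies.

1. For a new series, use Mdm12 or Mdm34, tagged at the C terminus at the native locus, alongside the matrix marker. This choice matters most. Both give counts like those of Mmm1, and Mdm12 foci stay on mitochondria with their partners in log-phase, wild-type W303.
2. To assess the existing strain, collect whole-cell stacks of about 100 live cells per condition, with slices 0.2–0.3 µm apart. Good growth and ordinary average counts cannot replace this, because both are compatible with stray foci.
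3. Confirm that small mitochondria are clearly labelled. A real contact on an invisible fragment would look stray.
4. Judge each focus in individual slices, counting adjacent foci as associated. Projections hide separation in depth, and ERMES lies just outside the labelled matrix.
5. Retain Mmm1 wherever strays are essentially absent. If they appear, change to Mdm12 or Mdm34 and repeat steps 2–4, since neither is proven never to stray.
6. If the project requires Mmm1, first try restricting the starting list to foci on mitochondria, ideally with a second tagged subunit present. State what fraction of foci you removed and what fraction of cells had them, as the restriction could cost you faint contacts.
7. Divide the accepted starting sites that host a division by all accepted starting sites. Do not simply reduce the original total by a quarter, because that figure describes cells and not foci.

Give the model the probability from step 7.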